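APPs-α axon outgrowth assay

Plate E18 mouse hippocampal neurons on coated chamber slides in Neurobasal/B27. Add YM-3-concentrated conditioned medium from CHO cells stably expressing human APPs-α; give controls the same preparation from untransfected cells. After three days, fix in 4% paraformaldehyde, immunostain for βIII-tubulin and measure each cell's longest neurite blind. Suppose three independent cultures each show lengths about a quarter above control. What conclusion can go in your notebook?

I'll follow the protein from the CHO cells onward. APPs-α is secreted, and at roughly 100 kDa it is easily retained by a 3 kDa membrane. Some will stick to the filter or plastic, and some may be degraded over three days with the neurons, but those losses would shrink an effect. Salts and small metabolites mostly pass through without being concentrated. The construct ends at the α-cleavage site, so it can't yield full-length Aβ.

Nearly every other secreted protein is retained too, and I wonder whether those could be helping or hindering growth. The control goes through the same concentration, though, so the shared CHO background is present on both sides. To explain the result, the expressing line would have to differ in some other factor enough to add a quarter to neurite length, on top of the support B27 already gives. Clonal differences can occur, but the overexpressed product is the obvious major difference, and nothing here points to a rival. Background proteins could modify the size of the response, so I wouldn't assume that pure protein gives exactly the same figure.

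Next I follow the neurite into the measurement. Paraformaldehyde preserves it, and βIII-tubulin labels essentially its whole shaft while excluding glia. The stain doesn't distinguish axons from dendrites, but by three days most hippocampal neurons have one clearly longer process, which is the developing axon. Any that cross neighbours or leave the field would tend to cost me the longest examples and understate the increase.

I would write that conditioned medium containing human APPs-α increased the length of the longest neurite, the presumptive axon, by about 25% over matched control medium in three independent E18 hippocampal cultures at three days, supporting the conclusion that APPs-α promotes axon outgrowth. Immunodepletion or purified protein would strengthen the attribution, but the entry stands as it is.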